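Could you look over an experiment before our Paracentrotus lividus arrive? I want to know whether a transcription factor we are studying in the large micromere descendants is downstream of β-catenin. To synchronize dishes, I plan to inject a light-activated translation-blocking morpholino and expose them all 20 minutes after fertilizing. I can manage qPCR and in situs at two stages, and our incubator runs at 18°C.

Make your first dish one in which unfertilized eggs receive plain morpholino. Your factor is in the skeletogenic lineage, where that treatment abolishes gene expression but your planned exposure leaves transcripts within twofold of normal. Most exposed embryos still turn out animalized, so you could easily mistake a dependent gene for an independent one.

1. Rear the plain-morpholino dish beside controls. If you keep the synchronized dishes, include exposed uninjected embryos and unexposed injected ones.
2. Harvest at 10 and 15 hours to cover activation and maintenance.
3. Measure your factor with *tbr* and *foxA*. Both markers must go in the plain-morpholino dish, as losing *foxA* alone does not demonstrate a prompt block.
4. Use your in situs at both stages, because normal totals can hide an abnormal pattern.

Treat an unchanged result from the synchronized dishes as undecided. Call the factor downstream if the pre-fertilization block removes it, and independent only if that block removes both markers while leaving its level and pattern intact.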